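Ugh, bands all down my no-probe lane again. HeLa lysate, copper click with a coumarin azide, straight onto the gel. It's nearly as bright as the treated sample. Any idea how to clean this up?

My bet is excess dye reacting with or sticking to proteins, especially at cysteines. Block the lysate with 10 to 20 mM iodoacetamide for 30 minutes in the dark, after probe treatment. Then click at 1 mg/mL protein with 10 to 25 µM azide, 1 mM copper sulfate, 2 mM THPTA and 2.5 mM fresh ascorbate for 30 minutes, protected from light.

Quench with EDTA, precipitate with methanol and chloroform, and wash the pellet twice before loading. Heating leftover click reagents with protein can add background.

Run no-probe lanes without copper and without dye. Bands without copper mean direct dye reaction or sticking, bands without dye mean autofluorescence, and bands needing both point to copper side reactions. An azide directly on the coumarin ring can react with unusually reactive thiols without copper, though this may not matter at micromolar dye. If the background persists, switch to a TAMRA or Cy5 picolyl azide.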